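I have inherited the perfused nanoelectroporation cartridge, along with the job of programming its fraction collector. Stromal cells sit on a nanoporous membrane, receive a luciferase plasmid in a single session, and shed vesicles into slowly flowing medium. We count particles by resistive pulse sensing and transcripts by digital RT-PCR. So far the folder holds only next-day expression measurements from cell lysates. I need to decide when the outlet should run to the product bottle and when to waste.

Those lysates cannot set the valve times. After this kind of poration, vesicle mRNA can crest around hour 8, together with cellular mRNA, and drop while the cells remain full of transcript. Particle output can crest later, near hour 12, so waiting for it would also cost me good material.

I will send nothing to waste on the first run. I'll take 4-hour fractions through hour 32, correcting for tubing transit, with unpulsed and buffer-pulsed cartridges alongside. Each fraction gets size exclusion, a particle total N and a copy total M. The RNA needs DNase, synthetic mRNA standards and controls without reverse transcriptase.

Then I'll tabulate ΣM and ΣM/ΣN against stopping time. The valve switches to waste once ΣM flattens while particles keep arriving. My placeholder is product from 0 to 16 hours, but that comes from thin evidence on different hardware, so my fractions decide. Before saving the program, I'll check the pool for full-length transcript and for luciferase production in recipient cells.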